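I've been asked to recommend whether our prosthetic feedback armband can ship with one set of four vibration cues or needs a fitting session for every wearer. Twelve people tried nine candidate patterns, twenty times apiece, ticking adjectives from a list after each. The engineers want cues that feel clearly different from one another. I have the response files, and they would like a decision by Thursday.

A common cue set requires that the same patterns feel far apart to everyone. If I correlate adjective profiles, someone going from "rough" to "smooth" will seem to disagree with someone going from "rattling" to "purring," even after I subtract adjective baselines. I could end up recommending fittings merely because people talk differently.

So I need distances within each wearer first. I'll tabulate adjective proportions per pattern from perceived trials, run centered, unscaled PCA per wearer, and keep 95% of the variance. Then I'll take the 36 Euclidean distances between distinct patterns, divide by that wearer's maximum, and calculate Pearson correlations between wearers.

If agreement is high, beats shuffled pattern labels, and holds within clusters, I'll average the matrices, choose four widely separated patterns, and confirm their separation for each wearer. If it is low, I'll check split-half reliability, since only repeatable differences would justify fittings.

This approach has had little validation, so my recommendation will include having wearers rate directly how different the chosen cues feel.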